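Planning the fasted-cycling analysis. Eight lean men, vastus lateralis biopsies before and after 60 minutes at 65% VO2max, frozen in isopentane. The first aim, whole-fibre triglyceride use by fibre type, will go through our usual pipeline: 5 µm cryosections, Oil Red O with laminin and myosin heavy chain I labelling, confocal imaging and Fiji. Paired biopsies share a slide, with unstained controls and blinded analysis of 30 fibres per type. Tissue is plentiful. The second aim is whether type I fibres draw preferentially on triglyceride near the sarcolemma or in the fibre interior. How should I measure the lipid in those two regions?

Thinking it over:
The easy option is to shrink each laminin outline by about 2 µm in Fiji and compare the resulting rim with the core. Confocal resolution is adequate for a band that wide, although the smallest droplets will be missed. Nuclei and the larger area of the core would distort raw totals, but I can exclude nuclei and express lipid per unit of cytoplasm. Neither difficulty rules out the sections.

What troubles me more is whether the droplets will still be where they were in life. Our pipeline serves to compare average staining across whole fibres, which tolerates some rearrangement. A 5 µm transverse slice of unfixed muscle is open on both faces, and thawing it onto glass and drying it can let lipid escape, spread or settle at cell borders. The solvent for Oil Red O can then merge droplets. A shift of a micrometre or two barely changes the fibre average, yet it could empty or fill my entire rim.

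Would sharing a slide cancel that? It equalises staining, but exercise changes droplet size, so displacement need not be equal before and after. Even an equal amount of mixing would blur the regional contrast I want. Blinding and unstained controls cannot reveal it, because misplaced lipid still stains as real lipid.

Since tissue is plentiful, I can avoid cutting through the cytoplasm before it is fixed, provided I decide now. Fibres teased from fixed bundles keep their droplets enclosed and can still be typed by antibody. Electron microscopy would resolve more, but samples much less of each fibre.

I will put part of every fresh biopsy straight into formaldehyde, tease out single fibres, and label them with BODIPY, laminin and myosin heavy chain I using gentle saponin permeabilisation. From confocal stacks I will measure droplet volume fraction in rim and core, comparing proportional depletion within each man. Displacement in cryosections is only a risk, but I am fairly sure it justifies this. The first aim stays as planned.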